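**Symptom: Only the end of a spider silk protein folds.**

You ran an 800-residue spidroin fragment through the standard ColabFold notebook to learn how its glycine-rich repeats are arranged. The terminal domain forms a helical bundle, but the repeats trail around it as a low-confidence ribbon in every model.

**Possible cause:** MMseqs2 may have aligned the bundle while missing the repeats, even if the databases hold many similar sequences.

**Check:** Count non-gap sequences column by column, because the total hides uncovered regions.

**Fix:** If the repeats are shallow, leave them unmasked and run Jackhmmer against UniRef90, small BFD and MGnify. The merged hits can be hundreds of times more numerous. Verify that they cover the repeats, then predict from this custom alignment.

**Interpretation:** Improvement is not guaranteed. Report any consistent new fold as an alignment-dependent hypothesis, and test it against diffraction or NMR data.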